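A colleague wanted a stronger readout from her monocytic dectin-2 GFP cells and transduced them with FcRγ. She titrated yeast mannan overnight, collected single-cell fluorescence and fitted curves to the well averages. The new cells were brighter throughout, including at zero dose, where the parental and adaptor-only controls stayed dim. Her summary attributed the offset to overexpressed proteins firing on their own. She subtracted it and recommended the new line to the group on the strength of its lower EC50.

Data like these can arise when extra adaptor amplifies binding that was previously too weak to see. Every cell in the well carries glycans, including high-mannose structures that dectin-2 recognizes. Her zero-dose sample is therefore probably being stimulated. Her controls implicate the receptor, but cannot say whether it is binding anything.

The most valuable addition is a long competition experiment. She should run parental, receptor-only, adaptor-only and double-expressing cells together, then divide the last among normal medium, 25 mM mannose and 25 mM galactose. Free mannose fills the binding site without clustering receptors, while galactose controls for adding sugar. The cultures need roughly 48 hours, followed by 16 hours of mock stimulation and flow cytometry. A brief preincubation would leave old GFP in place and could falsely reassure her.

If mannose alone dims the cells, and leaves a separate pathway such as dectin-1 intact, she can report likely self-recognition. She cannot assign the glycans to the same cell, neighbors or serum. Nor can she call all remaining signal spontaneous, because competition and GFP clearance may be incomplete. The explanation has support from only one engineered line, which makes her own test important.

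Her recommendation is also premature. Averages hide overlap between doses, and a sensitized line can shine more brightly while transmitting less information. For both lines, she needs around 100,000 cells spanning nine or ten doses from none to saturating. After binning GFP, she should compute H(dose) + H(GFP) − H(dose, GFP), using H = −Σp log₂p, and maximize over dose probabilities. Repeating this at several sample sizes N and taking the intercept against 1/N corrects the upward bias. The bin count should give stable estimates and nearly zero bits with scrambled labels.

Finally, comparing the variance of dose means with the mean within-dose variance will show whether she gained signal or mainly noise. If capacity fell, the older line is better for distinguishing doses.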